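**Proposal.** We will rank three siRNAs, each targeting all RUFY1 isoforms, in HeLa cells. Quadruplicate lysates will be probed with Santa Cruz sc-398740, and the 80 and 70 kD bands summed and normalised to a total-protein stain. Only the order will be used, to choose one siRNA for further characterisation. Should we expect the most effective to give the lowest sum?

**Review.** Uneven loading is the obvious concern, and the protein stain handles it. Less obviously, bands chosen by size can harbour something else, much as two bacterial plasmids of similar length can pass for one on a gel. That does occur here. This antibody's 70 kD band in HeLa is non-specific and unchanged by knockdown, so a percentage depletion would have to come from the 80 kD band and refer to the long isoform.

However, you ask only for an order, and adding the same amount to every lane cannot reorder them. Within replicate scatter, the strongest siRNA should give the lowest sum, though it won't reach zero. Sum the bands as proposed and take the lowest.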